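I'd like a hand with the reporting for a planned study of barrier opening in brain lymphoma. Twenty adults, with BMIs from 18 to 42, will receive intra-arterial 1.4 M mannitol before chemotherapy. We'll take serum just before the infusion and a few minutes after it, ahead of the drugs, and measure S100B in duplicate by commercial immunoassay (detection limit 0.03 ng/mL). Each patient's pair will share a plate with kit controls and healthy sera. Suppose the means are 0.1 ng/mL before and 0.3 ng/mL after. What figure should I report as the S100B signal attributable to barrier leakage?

S100B is a small astrocytic protein that enters blood within minutes when mannitol loosens endothelial tight junctions, so leakage appears as a rise over each patient's baseline. Fat also releases S100B, and across BMIs of 18 to 42 it could shift those baselines. To distort the rise, however, its output would have to jump within minutes of an infusion aimed at the brain, which is unlikely. Its steady contribution is in both samples and subtracts out.

Report a mean increase of 0.2 ng/mL, with a 95% confidence interval calculated from the twenty paired differences. Give the 0.1 and 0.3 ng/mL means alongside it, both comfortably above your detection limit.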